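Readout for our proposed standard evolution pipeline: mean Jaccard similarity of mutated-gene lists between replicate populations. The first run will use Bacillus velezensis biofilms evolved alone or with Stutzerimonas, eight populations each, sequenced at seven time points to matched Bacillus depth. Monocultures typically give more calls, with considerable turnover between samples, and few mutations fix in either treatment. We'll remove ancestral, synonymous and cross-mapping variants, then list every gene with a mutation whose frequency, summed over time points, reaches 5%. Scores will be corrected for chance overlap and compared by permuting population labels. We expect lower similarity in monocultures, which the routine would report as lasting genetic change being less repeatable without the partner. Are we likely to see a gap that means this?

If lasting change is less repeatable without the partner, monoculture replicates will share fewer of their persistently mutated genes, and Jaccard similarity should fall. It remains to establish whether it could also fall when lasting change is equally repeatable.

Matched Bacillus depth removes unequal detection power, and the filters address shared ancestry and reads from Stutzerimonas. Permuting whole populations respects the dependence among pairwise scores. These steps support the reality of a gap, but its meaning depends on what enters the lists.

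A frequency summed to 5% does not require persistence. A mutation seen once at 5% qualifies, as does one seen twice at 2.5% and then lost, and either counts as much as a sweep. Since monocultures give more calls with considerable turnover, and few mutations fix, their lists are expected to hold more short-lived variants. Where these fall in different genes in different replicates, they enlarge the union without enlarging the intersection.

As an illustration, let every population in both treatments carry lasting mutations in the same five genes. With five private transient genes per coculture, similarity is 5/15, or 0.33. With twenty per monoculture, it is 5/45, or 0.11. A threefold gap appears although lasting change is identical.

Chance correction does not remove this gap. Two random lists of 25 genes drawn from roughly 4,000 share about 0.16 genes, giving an expected similarity near 0.003. Subtracting that changes almost nothing. The permutation test could then correctly find a treatment difference, but one caused entirely by transient calls. Subsampling to equal list lengths would also fail, because it would discard shared lasting genes more often from the longer lists.

A gap is therefore quite likely, but as defined it would not show that lasting change is less repeatable. Requiring fixation would leave too little to compare, whereas the seven time points allow persistence to be assessed directly. The pipeline should build its lists from mutations that meet a prespecified persistence rule, such as at least 5% in each of the final two samples, and then apply the same correction and permutation test. Only a gap in those lists should be reported as a difference in the repeatability of lasting change, and nearly empty lists should be reported as inconclusive.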